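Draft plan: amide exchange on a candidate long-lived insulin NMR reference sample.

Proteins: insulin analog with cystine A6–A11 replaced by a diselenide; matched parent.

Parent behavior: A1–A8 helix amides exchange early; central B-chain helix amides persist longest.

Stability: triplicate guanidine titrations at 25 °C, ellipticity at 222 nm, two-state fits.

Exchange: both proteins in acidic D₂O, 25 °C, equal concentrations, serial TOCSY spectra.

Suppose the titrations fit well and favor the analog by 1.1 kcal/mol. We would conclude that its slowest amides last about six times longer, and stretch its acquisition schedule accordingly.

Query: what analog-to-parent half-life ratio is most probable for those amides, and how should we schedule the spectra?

The arithmetic holds, since 1.1 kcal/mol at 25 °C corresponds to a factor of about six. It carries over to half-lives if exchange reflects an opening equilibrium, and if that opening costs the extra energy measured in guanidine. Acid makes chemical exchange slow relative to refolding, so the first condition is probably met. Equal concentrations don't guarantee equal self-association, but the substitution lies away from the main dimer surface, so that worries me less.

The second condition is harder. Ellipticity at 222 nm follows helix loss across both chains, ending in a heavily denatured state. A B-chain amide only needs its own hydrogen bond to open in water, by whichever route is cheapest. Your parent already shows that the molecule doesn't open as one unit, because A1 to A8 exchanges while the central B helix stays protected.

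The diselenide sits in that labile A-chain region. Better packing there could raise the fitted stability and slow nearby amides. But if the B helix exchanges through openings that leave the bridge's surroundings largely unchanged, its closed and open states gain about equally, and the benefit cancels. A good two-state fit wouldn't exclude this, as broad transitions in small proteins readily hide partial unfolding. The full sixfold gain would require exchange through essentially global unfolding, with the same energy difference in acid, and being the slowest amides doesn't establish that.

My best estimate for those amides is therefore a ratio near one, probably below two, with any clear gain more likely in the A chain. I hold that with moderate confidence. Run both proteins on the parent's schedule at matched pD, with dense early spectra and roughly logarithmic spacing afterward. Keep the analog sample at 25 °C, and add later spectra only if its B-helix peaks actually outlast the parent's.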